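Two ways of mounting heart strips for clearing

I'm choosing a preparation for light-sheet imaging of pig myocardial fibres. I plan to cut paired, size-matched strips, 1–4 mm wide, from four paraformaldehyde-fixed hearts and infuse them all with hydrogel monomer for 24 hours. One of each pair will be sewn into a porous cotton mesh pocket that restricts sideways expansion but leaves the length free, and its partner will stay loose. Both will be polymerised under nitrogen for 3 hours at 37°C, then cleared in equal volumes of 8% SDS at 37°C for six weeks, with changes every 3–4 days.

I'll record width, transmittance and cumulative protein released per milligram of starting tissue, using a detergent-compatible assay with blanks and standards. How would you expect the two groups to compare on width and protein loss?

A protein in either strip has already been crosslinked to its neighbours by formaldehyde before mounting matters. During the 24-hour infusion, small monomers diffuse around it, with enough time to cover the 2 mm or less to the centre. On warming, the gel forms locally. Whether that protein is later retained depends mainly on this fixation and embedding, which both partners share.

Cotton could interfere if it removed monomer or supplied enough oxygen to inhibit polymerisation. However, cellulose is largely inert under these conditions, the tissue is already loaded, and an open, wetted mesh under nitrogen holds little air. Any effect should be confined to the surface, whereas substantially greater protein loss would require poor retention through much of the strip.

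Over the following weeks, SDS enters, removes lipid and unfolds the protein, and the increasingly charged tissue and gel draw in water. The loose strip swells freely. Its partner meets the mesh, which should remain strong in detergent at 37°C, and is held back sideways, although it can still lengthen. The restraint therefore persists throughout clearing, and width should be measured consistently before a released strip has time to swell.

An unanchored protein might escape somewhat more slowly through the less swollen gel. However, the mesh openings are enormous compared with proteins or micelles, the narrower strip offers a shorter path, and six weeks of repeated changes should remove much of the extractable material in both groups. Protein adsorption to cotton should also be slight in 8% SDS, so it is unlikely to hide much loss from the assay.

The pocketed strips should end up narrower than their loose partners, with broadly similar cumulative protein loss per milligram of starting tissue. Any difference in loss should be small beside the difference in width, with no good reason to expect the pocket to increase it.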